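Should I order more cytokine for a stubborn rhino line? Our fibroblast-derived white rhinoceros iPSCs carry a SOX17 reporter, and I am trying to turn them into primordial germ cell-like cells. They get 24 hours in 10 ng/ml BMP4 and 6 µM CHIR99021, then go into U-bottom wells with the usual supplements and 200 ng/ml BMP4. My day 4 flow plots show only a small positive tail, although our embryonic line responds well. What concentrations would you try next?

Most people would double the BMP4 and add a single well without it as a blank. That may be the wrong direction. Once cells have had BMP4 together with a WNT agonist, more BMP4 can suppress germ cell induction in certain lines, even though the fate requires BMP signaling.

Hold off on the order. Leave your first day unchanged and try 0, 5, 25, 100 and 200 ng/ml in the aggregates. Replicate zero just as thoroughly as the rest, because for an induced line like yours it could well win. For the same reason, it cannot be your blank. Draw gates using undifferentiated cells and the reporter-free parent line.

Compare day 4 percentages, and also multiply each positive fraction by live cells per aggregate to get yield. SOX17 marks endoderm too, so check sorted cells for TFAP2C, POU5F1 and NANOS3, with SOX2 down.

This behavior has not been widely tested. Repeat the comparison before adopting a dose, and do it afresh for any other clone.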